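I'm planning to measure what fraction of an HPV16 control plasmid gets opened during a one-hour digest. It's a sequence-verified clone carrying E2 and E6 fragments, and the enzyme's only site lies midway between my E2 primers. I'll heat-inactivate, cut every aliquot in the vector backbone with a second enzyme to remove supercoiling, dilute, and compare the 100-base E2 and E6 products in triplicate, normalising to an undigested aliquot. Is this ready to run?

You're detecting opened circles at one small spot, and narrow detectors undercount when their target comes in forms they can't see. Plankton counters, for example, miss a normally orange-fluorescing symbiont in blooms where it is red. The clinical equivalent is HPV integration, where circles open at assorted places and a short E2 product misses many of them, so that coverage from E1 to L1 becomes necessary.

That problem requires breaks outside the amplicon, and your digest makes none. The enzyme has one site, between the primers, so every molecule it opens loses the E2 template while keeping E6.

Yes, run it as written. Divide the digest's E2/E6 ratio by that of the undigested aliquot, and subtract the result from one to obtain the fraction opened.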